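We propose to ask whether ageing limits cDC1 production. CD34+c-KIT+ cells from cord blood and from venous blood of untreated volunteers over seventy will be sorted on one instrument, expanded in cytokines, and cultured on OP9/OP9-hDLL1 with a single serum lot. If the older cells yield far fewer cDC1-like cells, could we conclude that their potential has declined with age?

You could not. The groups differ in source as well as age, and the assay was developed for one of those sources. Such an assay can score a poor fit to its conditions as a defect in the cells. Here that would penalize the elderly samples and exaggerate any ageing effect.

Progenitors from non-mobilized adult blood can stall in cytokines alone and do poorly on OP9-only feeders. Direct plating on irradiated human marrow mesenchymal stromal cells, mixed 3:1 with OP9-hDLL1, can give about 100-fold expansion, some ten times the live yield, with proportionally more cDC1-like cells. The human stroma probably supports growth. Since other laboratories' findings are mixed, first test both feeder mixtures on adult cells. Then compare young and old non-mobilized adults, plating 1,000 freshly sorted progenitors per well on whichever performs better.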